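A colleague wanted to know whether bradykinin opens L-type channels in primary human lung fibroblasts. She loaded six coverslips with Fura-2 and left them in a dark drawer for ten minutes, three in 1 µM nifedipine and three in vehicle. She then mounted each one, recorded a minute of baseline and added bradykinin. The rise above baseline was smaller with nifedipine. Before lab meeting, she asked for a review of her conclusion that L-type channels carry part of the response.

Nifedipine can raise cytosolic Ca²⁺ by itself in lung fibroblasts, even at 1 µM. Any such rise began in the drawer, where it could have lifted her baseline or drained stores. Either would shrink the bradykinin response without any channel block. Evidence for this effect is limited, so she needs to check her own cells.

She should first apply about 50 mM KCl, replacing equimolar NaCl, followed by bradykinin. If the cells answer only to bradykinin, L-type involvement is unlikely.

If KCl evokes entry, she should image fresh coverslips for two minutes without drug and throughout five to ten minutes of light-protected nifedipine, with matched vehicle runs. For each cell, she should subtract the mean pre-drug 340/380 ratio from the trace.

A rise beyond vehicle and noise makes her comparison uninterpretable. She would then need depolarisation and an unrelated blocker, also tested alone. If the trace is flat, she can add bradykinin with nifedipine present. Her conclusion stands only if a blocker that is silent alone reduces both the KCl and bradykinin responses.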